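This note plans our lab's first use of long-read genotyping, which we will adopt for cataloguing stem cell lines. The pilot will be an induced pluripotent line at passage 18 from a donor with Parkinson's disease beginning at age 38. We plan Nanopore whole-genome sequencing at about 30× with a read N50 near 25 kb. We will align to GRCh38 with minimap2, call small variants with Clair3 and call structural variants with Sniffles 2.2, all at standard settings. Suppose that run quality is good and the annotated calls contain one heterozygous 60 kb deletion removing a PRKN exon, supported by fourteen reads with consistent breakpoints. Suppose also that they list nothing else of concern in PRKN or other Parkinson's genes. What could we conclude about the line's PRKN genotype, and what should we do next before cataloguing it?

You could conclude that the line very probably carries one PRKN exon deletion. Whether the other allele is normal is a separate question.

An artefact is unlikely with fourteen reads sharing breakpoints. A minor subclone is also unlikely, since 14 ÷ 30 is about 47%, as expected for a heterozygote. However, PRKN lies in a fragile site, so a deletion acquired during reprogramming or early culture could look just the same as an inherited one.

The obvious reading is that the donor is simply a carrier. That is possible, as onset at 38 can have other causes. But PRKN disease is recessive, and early onset together with one deletion substantially raises the odds of a second damaging allele.

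Could your pipeline have missed one? An ordinary coding or splice-site variant should be found by Clair3 at this depth, and another simple deletion of similar size should usually be called. A deep intronic variant could be called but not flagged. The more pressing risk is a large or complex rearrangement. An inversion spanning megabases could break the gene without changing exon dosage, and a duplication overlapping the deletion could obscure the depth signal. Reads of 25 kb can cross such junctions, but the caller must reconstruct the event from split alignments, and default filters may discard it. Good run quality does not exclude this, and your lab has not yet tested the pipeline's sensitivity. The evidence could therefore be in your reads yet absent from your calls.

Before cataloguing, I would phase the existing reads and inspect the whole of PRKN and its flanks in a genome browser. Look for depth steps and clusters of clipped or split reads, following their partner alignments however far away they map, and compare these with unfiltered Sniffles output. As one precaution, test any junctions, including the known deletion, by PCR in donor DNA if available.

I am confident of the deletion, but think a second allele is too plausible to label the line a carrier. Record it as "one PRKN exon deletion detected, second allele unresolved", changing that to "no second variant detected" if the review is clean.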